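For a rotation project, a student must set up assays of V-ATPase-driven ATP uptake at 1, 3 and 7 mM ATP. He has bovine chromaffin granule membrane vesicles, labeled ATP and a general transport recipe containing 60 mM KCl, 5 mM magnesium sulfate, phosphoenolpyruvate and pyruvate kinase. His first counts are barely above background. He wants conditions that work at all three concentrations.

1. Which ingredients should he replace?

He should substitute magnesium acetate for the sulfate and regenerate ATP with creatine phosphate and creatine kinase. Expect to lose half the uptake with about 3 mM sulfate or phosphate, or just 20 µM phosphoenolpyruvate.

2. Can he optimize KCl once and use it throughout?

No, because the best chloride level increases with ATP. It lies near 5 mM at 1 mM ATP, where 60 mM nearly abolishes transport, and perhaps at 10 to 20 mM for his highest ATP. For each ATP level, he should test 0, 2, 5, 10, 15, 20, 30, 50 and 100 mM chloride, balanced with acetate, and subtract matched concanamycin blanks. Fitting the peaks to optimum = a + b × [ATP] lets him interpolate between 1 and 7 mM. His own peaks should override these rough guides.

3. Does poor uptake at high chloride mean that the voltage is gone?

It does not. Oxonol V should retain roughly two thirds of its response even at 100 mM chloride. Ammonium will not restore uptake, so he should cut the chloride.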